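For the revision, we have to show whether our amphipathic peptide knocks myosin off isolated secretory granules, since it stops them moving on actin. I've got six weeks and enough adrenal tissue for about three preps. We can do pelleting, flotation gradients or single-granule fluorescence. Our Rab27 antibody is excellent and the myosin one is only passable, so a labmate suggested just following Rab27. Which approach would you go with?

I'd use flotation and blot for myosin itself. Rab27 can stay on a granule after myosin has left, so it can't answer the question. A motor can also stay after its recruiter has left, though that may not hold on your granules, so check each separately. Pelleting is quicker, but amphipathic peptides can aggregate released protein, making it look bound.

1. Spend the first week optimizing the myosin antibody on spare lysate, using a dilution series to confirm you can detect a twofold loss. Use a 6% gel and overnight wet transfer for the heavy chain.
2. Split each prep into vehicle, peptide at the dose that stops movement, and an inactive control peptide. Include a carbonate-stripped aliquot (0.1 M, pH 11.5) as a release control, and test motility in parallel.
3. Bottom-load in dense iodixanol and float at about 100,000 g for two to three hours. Granules are dense, so pilot the steps on a little of the first prep.
4. Blot floated and bottom fractions for myosin, Rab27 and an integral marker such as cytochrome b561. Normalize to that marker, since any loss of Rab27 would inflate a myosin to Rab27 ratio. Follow chromogranin A too, since the peptide may lyse granules.

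Myosin moving to the bottom while intact granules float shows detachment. If it stays bound, test the peptide in an actin gliding assay for direct inhibition.

Freeze aliquots of every fraction so that targeted mass spectrometry can rescue weak blots. I'd only choose single-granule fluorescence if you find a cleaner antibody.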